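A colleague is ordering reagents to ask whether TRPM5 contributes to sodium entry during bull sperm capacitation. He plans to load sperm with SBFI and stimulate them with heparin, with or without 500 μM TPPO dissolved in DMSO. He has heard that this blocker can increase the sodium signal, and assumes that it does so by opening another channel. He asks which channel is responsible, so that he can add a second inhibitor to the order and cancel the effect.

The increase is real in HGT-1 gastric cells. There, 500 μM TPPO raises the SBFI signal roughly as much as caffeine does, and giving both about doubles the response. TRPM5 knockdown nevertheless removes most of caffeine's effect, so a signal that stays high under TPPO cannot rule the channel out.

His explanation is less secure than the effect. An action on other ion channels is plausible, but it is a hypothesis, and the vehicle remains a candidate too. That is too little to justify buying a second inhibitor, particularly as sperm need not respond the way gastric cells do. He can choose a sound test without settling the mechanism.

1. Split one sperm preparation into matched DMSO, heparin, TPPO alone, and TPPO with heparin. Use 500 μM and two lower concentrations, such as 160 and 50 μM, holding DMSO constant.
2. Include a medium-only sample, which will show whether DMSO itself moves the signal.
3. Read each TPPO concentration with sperm that contain no dye, to check for optical interference.
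4. Follow all samples over the same incubation, and look for a concentration that should still inhibit TRPM5 but leaves unstimulated signal and background unchanged. This step decides whether the blocker is usable.
5. At that concentration, compare the combination minus TPPO alone with heparin minus DMSO. A smaller difference is supporting evidence for TRPM5.
6. If every concentration fails, change approach. In cultured cells, verified siRNA knockdown with mock and non-targeting controls is an option. Mature sperm make almost no new protein, so another readout is more practical, with its own TPPO-only control.

He should order SBFI in its cell-permeant form, heparin, TPPO and DMSO in amounts sufficient for the full series, leave the second inhibitor off the order, and arrange access to patch-clamp recording as his fallback.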